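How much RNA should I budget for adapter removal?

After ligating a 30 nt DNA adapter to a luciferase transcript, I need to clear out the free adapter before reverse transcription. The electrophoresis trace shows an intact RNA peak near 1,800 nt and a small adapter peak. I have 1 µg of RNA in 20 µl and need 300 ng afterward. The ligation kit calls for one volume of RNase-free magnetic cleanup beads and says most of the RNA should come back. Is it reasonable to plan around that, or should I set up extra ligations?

Best answer: One ligation should be plenty.

Assuming good recovery gets people into trouble when the ligated molecule is itself tiny, as with a microRNA joined to an adapter. At around 20–70 nt, bead binding changes sharply with length, so the isopropanol concentration has to be tuned and yields can be several times lower than expected. Your trace puts the RNA at 1,800 nt, far above that range. It will bind under the kit's normal conditions, while the free 30-mer will largely remain in solution.

Go ahead and add 20 µl of beads to the reaction. Mix gently, incubate for the stated time, and let the solution clear on the magnet before removing it. Wash as the kit directs, avoid overdrying the pellet, and elute in RNase-free water. Stick with the specified ratio, since it was chosen for that kit's ligation buffer.

Your target requires only 30% recovery. Confirm the amount with an RNA fluorescence assay, and rerun the trace if you want to see that the adapter peak has gone.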